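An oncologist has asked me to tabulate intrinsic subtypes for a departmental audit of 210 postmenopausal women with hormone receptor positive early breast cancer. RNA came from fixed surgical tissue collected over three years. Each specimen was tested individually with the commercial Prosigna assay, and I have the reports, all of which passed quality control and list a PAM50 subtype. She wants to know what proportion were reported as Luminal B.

PAM50 calls can wobble when an analyst centres expression on a random subset of the cohort, since each draw tips some nearly tied tumours the other way. That is when recentring on equally weighted subtype means helps. These reports, however, come from Prosigna, which scores each specimen with a locked algorithm and a fixed reference standard. No subset of our patients ever entered the calculation. I will use the subtypes as issued, divide the Luminal B count by 210, and send her the proportion with a binomial confidence interval.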